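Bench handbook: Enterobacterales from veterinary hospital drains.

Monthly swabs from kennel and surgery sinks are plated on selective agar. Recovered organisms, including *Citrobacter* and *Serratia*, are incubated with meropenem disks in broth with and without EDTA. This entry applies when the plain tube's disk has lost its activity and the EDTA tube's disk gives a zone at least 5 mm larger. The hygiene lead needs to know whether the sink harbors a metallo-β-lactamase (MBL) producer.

This pattern arises whenever bacteria destroy meropenem and EDTA slows the destruction. MBLs are the usual cause. However, the tube holds hundreds of times the cell density of an MIC well, so weak serine enzymes can also drain the disk, and EDTA may merely suppress growth. Evidence for this is sparse and comes from *Citrobacter sedlakii*, so test each organism as follows.

1. Log the zones as unconfirmed and restrict the sink, because a real MBL remains possible.
2. Measure carbapenem and ceftazidime-avibactam MICs and run carbapenemase PCR, since selective agar does not establish resistance. Resistance with an MBL gene settles the question.
3. Otherwise, repeat the assay with imipenem and imipenem-relebactam beside serine and MBL controls. Relebactam spares MBLs, so a recovered zone points toward a serine enzyme.
4. Sequence anything ambiguous, because PCR panels can omit GES, IMI and some IMP variants.
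5. Lift restrictions only once step 3 or 4 supports doing so. Some MBL producers are PCR negative and ceftazidime-avibactam susceptible, with low carbapenem MICs.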